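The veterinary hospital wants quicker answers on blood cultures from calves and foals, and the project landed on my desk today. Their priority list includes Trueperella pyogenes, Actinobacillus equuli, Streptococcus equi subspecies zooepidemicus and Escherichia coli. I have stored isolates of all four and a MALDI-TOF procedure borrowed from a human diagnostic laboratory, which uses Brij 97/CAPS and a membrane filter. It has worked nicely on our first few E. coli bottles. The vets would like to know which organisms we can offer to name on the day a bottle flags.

I am tempted to approve the Gram-positives for their sturdy walls and let E. coli stand in for Actinobacillus. Wall type is an unreliable guide, though. This preparation can prevent identification of thick-walled Cutibacterium acnes, and often of Neisseria meningitidis, reportedly because they lyse and are lost during filtration. That explanation has little published support, and results differ among laboratories. I do not know how our animal isolates will behave, so each species needs its own test.

First, I will run colonies of all four. If those do not identify, I have a database problem to settle before judging the buffer.

Next, I will seed each species into bottles containing the appropriate animal's blood, with E. coli as the positive control. When they flag, I will mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, pipette twenty times and leave it for two minutes at room temperature. I will filter, wash three times and spot in duplicate. Each spot gets 0.5 µL of formic acid and, once dry, 1 µL of matrix.

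An occasional miss will send me to inspect the spot for poor transfer and the spectrum for haemoglobin near 15, 7.5 and 3.7 kDa, which means inadequate washing.

Repeated misses call for the most informative comparison. I will treat equal portions of a blood-free suspension with buffer or saline, filter both and compare spectra. Dividing the cells retained after buffer by those retained after saline gives relative recovery. These must be microscopic counts, because plating would miss dead, intact cells that still give spectra.

If only the buffer portion fails, the chemistry has to change. Longer exposure or stronger extraction will not bring lost cells back. Milder lysis or detergent-free differential centrifugation would each need validation.

I will offer same-day reporting species by species, according to agreement with subculture. Every bottle will still be plated, since mixtures usually give just one direct name.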